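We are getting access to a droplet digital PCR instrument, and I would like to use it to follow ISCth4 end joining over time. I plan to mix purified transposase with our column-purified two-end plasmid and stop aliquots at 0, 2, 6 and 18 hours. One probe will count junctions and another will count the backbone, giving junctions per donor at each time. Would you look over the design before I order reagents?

Add a restriction digest before the transposase reaction. Your plasmid will be largely supercoiled, and ISCth4 end joining is undetectable by ordinary PCR on that form but detectable on linear donor. Droplets might reveal a trace, but they won't increase what the enzyme makes, so you risk a flat curve from active protein. Digesting just before droplet generation comes too late.

Choose a single site away from both ends, their flanks and both amplicons, and check the cut on a gel. Start with 500 ng of linear DNA and 500 nM enzyme per 100 μl, with 5 mM magnesium acetate at 37°C. Carry along inactive enzyme on this DNA and active enzyme on linear one-end DNA.

Validate the 18-hour sample first, using outward-facing primers in conventional PCR. Clone the band equal to both primer-to-end distances plus a short spacer, sequence about two dozen colonies, and match the spacers to the flanks. This also checks your construct, since the benefit is established for only one donor and cut site. Then collect the full time course on linear donor.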